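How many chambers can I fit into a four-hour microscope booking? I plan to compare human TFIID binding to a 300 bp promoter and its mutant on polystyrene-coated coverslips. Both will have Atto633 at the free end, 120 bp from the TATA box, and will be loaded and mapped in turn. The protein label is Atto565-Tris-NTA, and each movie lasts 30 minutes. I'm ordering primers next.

Best answer: Your timetable assumes that two decorated molecules will meet just as the bare ones would. Anything you attach has a surface of its own, and can block a contact or supply a new one while everything looks healthy. A bulky tag on the A2A adenosine receptor's inner tail, for instance, leaves antagonist binding normal but weakens signalling, probably by obstructing a partner.

Your risk is an extra contact. There is a qualitative report of Atto633 on DNA attracting Atto565-Tris-NTA. That would add events to both templates and make TFIID seem less selective. Your 120 bp spacing limits energy transfer but leaves the dye exposed, and bleaching leaves a residue that may be sticky too.

Budget for cutting the dye off between mapping and protein injection. Order the labelled primer with an NdeI site roughly six bases from the 5′ end, and confirm that each template cuts just once. Spend your first booking following spot loss to a plateau against a no-enzyme control; about 95% removal is achievable. Each chamber then needs loading, mapping, digestion in the dark, washing, reimaging to exclude uncut spots, and the movie. The stage must stay put, so you can't film another chamber during digestion. Divide four hours by that total, and drop the digestion only if cut and uncut templates prove to behave alike.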